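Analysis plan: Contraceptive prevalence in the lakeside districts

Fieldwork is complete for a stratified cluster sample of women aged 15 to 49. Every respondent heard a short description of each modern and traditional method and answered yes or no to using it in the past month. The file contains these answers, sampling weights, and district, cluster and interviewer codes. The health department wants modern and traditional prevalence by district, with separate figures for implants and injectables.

Women often leave out contraception they are using when they must volunteer it in reply to an open question. The omissions include modern methods, and naming implants and injectables can double their reported use in some settings. The modern gain from such prompting can rival the traditional gain when all use counts, and tends to exceed it under most-effective-method coding. Evidence on this is mixed, so a survey relying on volunteered answers should check it in a local pilot.

Here, every respondent was asked directly about every method. No answer depended on her bringing a method up, so that source of undercounting is absent. We will run the standard analysis, with no upward adjustment and no repeat interviews.

1. We will check the file for duplicates, missing answers and invalid codes, and report how much is missing for each item.
2. Before tabulating, we will classify withdrawal and periodic abstinence as traditional and the other listed methods as modern.
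3. We will assign each woman to modern only (M), traditional only (T), both (C) or neither, and confirm that the weighted shares sum to one.
4. We will report modern prevalence as M + C and traditional prevalence as T, following the usual most-effective-method rule. A supplementary column will give any traditional use, T + C.
5. For implants and injectables separately, we will divide the summed weights of women answering yes by the summed weights of all women with a valid answer.
6. We will produce each estimate by district, with 95% confidence intervals that account for strata, clusters and weights.
7. As routine quality control, we will look for unusual response patterns by interviewer.

The report will present the figures as self-reported use in the past month and reproduce the question wording, so readers can judge comparability with other surveys.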